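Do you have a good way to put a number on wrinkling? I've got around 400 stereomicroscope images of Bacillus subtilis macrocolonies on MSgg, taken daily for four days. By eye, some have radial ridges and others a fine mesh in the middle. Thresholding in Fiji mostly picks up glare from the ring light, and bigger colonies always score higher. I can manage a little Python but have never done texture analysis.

I'd use a ridge filter and report ridge length per unit colony area, which removes most of the size effect. Adding ridge orientation will separate spokes from mesh. All of this is available in scikit-image:

- Convert to grayscale at a common pixel scale. Find the colony with a heavy blur and Otsu threshold, fill holes, and trim the rim so it doesn't count as a wrinkle.
- Mask the glare by selecting nearly saturated pixels and dilating by a few pixels. Inpaint those patches before filtering, then exclude them from measurements.
- Even out the illumination by dividing by a copy blurred over several wrinkle widths.
- Run skimage.filters.sato with three or four sigmas around half the wrinkle width in pixels, setting black_ridges to match your images.
- Apply one threshold to every image, remove specks and skeletonize. Divide skeleton length by usable area.
- Get local ridge direction from the structure tensor and take its angle to the line from the colony center. Averaging the cosine of twice that angle gives about 1 for spokes, 0 for mesh and minus 1 for concentric rings.

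Report density and orientation separately for the inner, middle and outer thirds of the radius, so that a central mesh isn't averaged away.

Tune the settings on about twenty varied images, including smooth colonies, and inspect the skeletons overlaid on the originals. Then lock the settings and compare against your blind ranking of another thirty. For statistics, the replicate is the colony, since the four daily images are repeated measurements.

If the mesh is too fine to trace, use local standard deviation divided by local mean as a roughness score. Fiji's Tubeness and the OrientationJ plugin are good options if you'd rather avoid Python.

Saturated pixels can't be recovered, so record the masked fraction and flag bad images. For future imaging, a tracing paper diffuser or crossed polarizers will remove much of the glare.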